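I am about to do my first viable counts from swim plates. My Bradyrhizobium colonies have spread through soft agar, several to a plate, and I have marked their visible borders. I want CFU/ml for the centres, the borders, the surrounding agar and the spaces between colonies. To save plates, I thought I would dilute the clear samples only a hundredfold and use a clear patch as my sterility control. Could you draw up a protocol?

Dilute further, or your drops will probably be uncountable. A broth-like visibility threshold followed by exponential decline suggests 10⁵ CFU/ml a few millimetres out. Yet agar can mask many cells, and some appear to swim ahead of the front. Budget for about 10⁷ CFU/ml at 4 mm and 10⁸ between colonies.

1. Use a separate, uninoculated plate for your sterility control.
2. Collect at measured distances, moving toward the centre with fresh tips. Extend a pilot transect outward until counts reach the detection limit.
3. Suspend each 100 µl sample in 900 µl of sterile diluent. Give it 30 seconds of vortexing, 10 minutes of shaking and another vortex.
4. Spot three 20 µl drops per total dilution from 10⁻² to 10⁻⁶, continuing to 10⁻⁸ for cloudy samples.
5. Count around day five. CFU/ml equals colonies ÷ (0.02 × total dilution), including the first tenfold step.

Before blaming high counts on carryover, look for fluorescently tagged cells in the clear agar. My estimates apply to one B. diazoefficiens strain in 0.35% agar at about ten days, so let your pilot set the final range.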